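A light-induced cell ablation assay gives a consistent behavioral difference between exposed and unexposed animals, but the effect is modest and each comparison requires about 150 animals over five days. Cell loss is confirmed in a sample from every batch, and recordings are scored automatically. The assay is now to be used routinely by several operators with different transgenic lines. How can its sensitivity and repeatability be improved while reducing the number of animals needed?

The biggest gain will probably come from measuring each animal before and after ablation and comparing that change with matched controls. This removes stable individual differences, although it only saves animals if baseline and later scores correlate above about 0.5. Pilot it on 20 to 30 animals. If ablation must happen early in development, use siblings randomized between treatments and recorded side by side.

Before collecting more, use the existing recordings to estimate the variation between days, plates and animals. If days or plates dominate, run smaller groups over more independent blocks, each containing every condition, and include day and plate in the analysis. Also look for the time window or behavioral component that carries the effect, since whole-recording averages often dilute it. Fix one primary measure and confirm it on fresh data.

Next, check whether ablation is complete in each animal, because a batch sample can hide partial loss. Score the cells blind after recording in one experiment. If fully ablated animals show a larger effect, test half, the same and double the current light dose, choosing the lowest that kills reliably without affecting nontransgenic animals. Use integrated lines where possible. If ablation is already complete, try three or four stimulus strengths, as an intermediate challenge often exposes a deficit best. Doubling the effect relative to the noise cuts the required numbers about fourfold.

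Check the unexposed animals too. In C. elegans, miniSOG in touch neurons can slow crawling even in the dark, leaving less for ablation to remove. This is not seen consistently and may not apply to your system, so compare each line's unexposed carriers with background-matched noncarriers in the same behavioral assay. If carriers are already impaired, try an independent or lower-expression line, since neither more animals nor before-and-after measurements will remove that bias.

For routine use, specify irradiance measured at the sample, exposure time, temperature, age, feeding state and recovery interval, and lock the scoring settings. Calibrate the dose for each new line, and include exposed and unexposed nontransgenic controls to separate ablation from light damage. Keep transgenic stocks shielded, since background activation can shrink the difference.

Have each operator reproduce the result with one reference line, then run that line periodically to catch drift. Set the final sample size from the new variance, for 80 to 90% power at the smallest effect that matters.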